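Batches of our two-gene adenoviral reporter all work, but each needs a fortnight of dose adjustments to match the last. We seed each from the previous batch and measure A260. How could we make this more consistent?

I'd make every batch from one banked seed stock and dose by infectious titre. Seeding from the previous batch lets faster-growing variants accumulate, while A260 counts particles whether or not they can infect. Together, those could easily explain your fortnight of adjustments.

Go back to your earliest good stock, or rescue the virus again from plasmid. Ideally, plaque purify it, then confirm both genes by sequencing and expression and test for replication-competent adenovirus. Freeze a master bank, and expand one vial into perhaps 50 single-use working seeds. Start each batch from a fresh working seed, so every prep is the same passage.

Keep production consistent too. Use 293 cells within a fixed passage range, infect at about 80% confluence with an MOI of around 5, and harvest when most cells have rounded and about half have detached, usually at 48 to 72 hours. Purify the same way each time and store single-use aliquots at minus 80 in a buffer containing 10% glycerol.

Titre each batch by hexon staining, which takes about two days, alongside an aliquot of a reference batch to control for assay variation. TCID50 is a cheap alternative, but takes around ten days and is noisier. Keep measuring A260, because a rising ratio of particles to infectious units flags a poor prep.

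Then run one plate of your actual assay cells with six twofold dilutions of the new and reference batches, measuring both genes. If the curves are parallel, the shift gives you the dose correction directly. Matching should then take less than a week.

If the ratio between the genes has changed, check for a deletion and remake from seed, since dose adjustment won't repair that. In that case, check the map too. Two CMV promoters in the same orientation, even one human and one simian, can recombine and delete the gene between them. If that's happened, replace one with an unrelated promoter such as EF1 alpha and recheck after expansion.

You can start the reference comparison with your current stocks while building the bank. If your usage is modest, one large prep covering a year's experiments would save the most work of all.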